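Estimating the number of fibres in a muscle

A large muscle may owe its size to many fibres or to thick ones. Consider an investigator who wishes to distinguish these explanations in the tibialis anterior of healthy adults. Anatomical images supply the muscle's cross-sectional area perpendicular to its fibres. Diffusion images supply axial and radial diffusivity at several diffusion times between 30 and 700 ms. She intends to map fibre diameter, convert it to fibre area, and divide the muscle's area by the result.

For roughly circular fibres of diameter a filling an area A, the count is N ≈ 4A/(πa²). Diameter errors are therefore magnified, and an underestimate of 30% roughly doubles the count.

The random permeable barrier model gives a = 2√(D0·τ)/ζ, where D0 is free diffusivity, τ is the membrane time scale and ζ is membrane density. Because free voxelwise fits are noisy, it is convenient to substitute axial diffusivity for D0. This value is probably too large. It exaggerates restriction, lowering diameter by as much as tens of micrometres and raising permeability. The muscle then appears to contain far too many fibres, even if τ is constrained. D0 should be calibrated as follows.

1. Average each subject's radial diffusivity over a large region at each time, and estimate all three parameters without constraints.
2. Express the fitted D0 as a fraction of mean axial diffusivity at times exceeding 50 ms. The fraction is usually close to 0.9.
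3. Assign each subject a fixed D0 equal to the cohort fraction multiplied by that subject's axial mean.
4. Limit τ to the neighbourhood of the regional estimates, ordinarily 350–750 ms in healthy legs.
5. Match every voxel to 100 random dictionaries of 1,000 curves, using ζ between 0.1 and 3 and independent noise at the measured level. Retain the median of the best matches.
6. Calculate the count, then repeat the analysis with D0 10% higher and 10% lower. Accumulation of τ at its lower limit suggests an excessive D0, and accumulation at its upper limit suggests the reverse.

An anatomically credible count does not validate the analysis. Random parameters yield diameters mostly between 25 and 100 µm, so fitted histograms must be compared with such draws. Nor does a credible permeability lend support, since κ = √(D0/(4τ)) is largely set by the imposed values.

The factor of 0.9 derives from healthy adults on one scanner and has not been confirmed histologically. Both it and the τ range require recalibration for other protocols or diseased muscle. Counts are best treated as relative estimates and reported beside those from the regional free fits.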